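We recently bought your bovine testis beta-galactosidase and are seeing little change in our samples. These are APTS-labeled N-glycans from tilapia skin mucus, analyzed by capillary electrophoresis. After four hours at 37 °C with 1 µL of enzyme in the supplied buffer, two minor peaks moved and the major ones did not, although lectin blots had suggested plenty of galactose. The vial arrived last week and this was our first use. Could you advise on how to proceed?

The likeliest explanation is incomplete digestion, since four hours with 1 µL is light for this fairly slow enzyme. The two peaks that moved suggest it is active, provided they stay put without enzyme. Dry the sample, redissolve it in the supplied buffer at working strength, and incubate for 16 to 18 hours at 37 °C with the upper amount on the datasheet, typically around 1 U/mL in 10 to 20 µL. Remove leftover labeling reagents first, and check that a scaled-up mock reaction is near the datasheet pH.

Alongside it, run a sample without enzyme and an APTS-labeled control such as asialo biantennary glycan or IgG glycans. Spiking the control into a second portion of sample is also worthwhile. If it digests alone but not in the mixture, repeat the cleanup. If it fails alone, contact us with the lot number and traces so we can look into the vial.

If the control digests in both and your major peaks remain, their galactose is probably inaccessible. The enzyme removes terminal beta1-3 and beta1-4 galactose, so sialic acid caps block it, and these are common in fish mucus. Add a broad-specificity sialidase, and compare with sialidase alone. Fish sialic acids can be O-acetylated or otherwise resistant, in which case 2 M acetic acid at 80 °C for two hours, followed by drying, is a useful fallback. Fucose on the neighboring GlcNAc also blocks cleavage and calls for an alpha1-3/4 fucosidase, while alpha-linked galactose needs an alpha-galactosidase.

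Finally, the major peaks may simply have no galactose. Lectin blots of mucus also detect the abundant mucin O-glycans, and some galactose-binding lectins recognize GalNAc too. A jack bean alpha-mannosidase digest will show whether those peaks are oligomannose, and MALDI of the released pool can provide compositions if they still resist. If that shows extra hexoses, check the antennae by MS/MS before ruling out galactose. Zebrafish egg glycans can carry a Gal beta1-4Gal cap that resists both this enzyme and alpha1-3/4 fucosidase, though tilapia mucus may not have it. Include an APTS glucose ladder with each series so that migration drift isn't mistaken for digestion.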